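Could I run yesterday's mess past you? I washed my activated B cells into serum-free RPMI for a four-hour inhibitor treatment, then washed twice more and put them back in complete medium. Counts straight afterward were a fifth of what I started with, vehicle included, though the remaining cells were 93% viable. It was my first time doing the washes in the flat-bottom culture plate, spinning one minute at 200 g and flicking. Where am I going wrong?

You most likely flicked the cells out. One minute at 200 g is too little to pellet them, and flat wells don't hold a pellet anyway. Losing about 40% at each of three washes leaves a fifth, and the high viability and equal loss in vehicle both fit.

For the next run, I'd change the washes:

- Transfer to a V-bottom plate or tubes, pipetting well and rinsing the original wells, since activated B cells clump and stick.
- Spin at 300 to 400 g for five minutes, then aspirate gently, leaving 20 to 30 µL in each 96-well.
- Use complete medium for the washes after treatment, because protein improves recovery.

Less likely, the cells stuck to the plastic without serum, which you can see by inspecting the emptied wells. Low-binding plates help with that. Death during serum withdrawal is a distant third, as you'd expect plenty of dead cells so soon afterward. If you do see that, include 0.5% FBS or 0.1% BSA, provided protein binding doesn't blunt your inhibitor.

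To confirm, wash spare cells both ways, collecting the discarded liquid, and count cells before washing, afterward and in the discard. Cells in the discard settle it. If recovery is still poor, do the whole treatment in loosely capped polypropylene tubes, then recount and replate at equal density.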